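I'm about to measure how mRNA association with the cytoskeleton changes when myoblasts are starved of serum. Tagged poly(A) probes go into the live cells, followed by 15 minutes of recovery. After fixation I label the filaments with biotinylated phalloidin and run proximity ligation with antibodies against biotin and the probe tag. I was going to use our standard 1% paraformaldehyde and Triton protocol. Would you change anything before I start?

Keep your protocol. Paraformaldehyde is a concern when live-hybridized probes are paired with antibody-detected vimentin, where methanol and acetone give more ligation signal despite similar staining. You are detecting F-actin through phalloidin, whose binding methanol disrupts, so paraformaldehyde already suits your target. Fix with 1% in PBS for 10 minutes, then permeabilize in 0.2% Triton X-100 for 5 minutes. Titrate the antibodies, include the usual untagged-probe and actin-depolymerization controls, and compare puncta per unit of probe volume between fed and starved cells.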